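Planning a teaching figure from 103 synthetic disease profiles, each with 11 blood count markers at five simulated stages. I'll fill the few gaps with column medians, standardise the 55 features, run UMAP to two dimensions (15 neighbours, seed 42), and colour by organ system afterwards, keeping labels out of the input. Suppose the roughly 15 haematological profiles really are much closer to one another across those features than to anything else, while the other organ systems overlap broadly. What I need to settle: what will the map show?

Each step could reshape your data a little. Median filling pulls a profile towards the centre, but a few gaps among 55 features would matter only if they were concentrated in one profile's defining markers. Standardising gives quiet markers the same weight as informative ones, and the five stages repeat correlated information. That could dilute a weak separation, but you are supposing a strong one across these features. Colouring afterwards cannot move any points.

The random seed could also affect the picture. To create or erase the haematological group, though, it would have to override the neighbour graph, which for 103 profiles is normally computed exactly. With 15 neighbours and about 15 mutually close profiles, nearly all their strong links will stay within the group. Another seed may rotate the map, move that group or rearrange the weakly structured remainder, but it is very unlikely to disperse the group.

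You should see a compact haematological island, or at least a clearly distinct lobe, beside a larger cloud of about 88 points with intermingled organ colours. Go ahead as planned, and note in the caption that the width of the gap and any small clumps in the mixed cloud should not be read quantitatively.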